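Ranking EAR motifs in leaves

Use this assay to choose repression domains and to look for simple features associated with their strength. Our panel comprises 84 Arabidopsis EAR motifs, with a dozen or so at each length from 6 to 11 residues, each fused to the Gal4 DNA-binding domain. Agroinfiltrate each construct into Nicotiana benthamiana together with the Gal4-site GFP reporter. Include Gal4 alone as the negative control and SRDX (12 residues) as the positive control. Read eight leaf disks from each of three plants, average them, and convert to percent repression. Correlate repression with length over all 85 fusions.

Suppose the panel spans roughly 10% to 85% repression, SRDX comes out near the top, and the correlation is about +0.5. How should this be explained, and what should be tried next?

My first thought is that SRDX is both the longest motif and among the strongest, so could it be creating the correlation? The 84 panel lengths average about 8.5 residues with a standard deviation of 1.7, which puts SRDX two standard deviations out. If repression averages roughly 50% with a standard deviation of 20 points, SRDX is a little under two out on that axis. Its contribution to the correlation is then about 2 × 1.8 / 84, or 0.04. Removing it also shrinks the variances slightly, leaving about 0.48. To create the trend, it would have to lie far beyond the other points, and it doesn't.

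Could the readout be saturating? At 85% repression, some of the remaining GFP may be background or come from cells that received only the reporter. That could compress differences among the best motifs, so I wouldn't trust their exact order. But a ceiling would tend to flatten the trend, and most of the panel lies below it.

That leaves a real association, accounting for about a quarter of the variance. On my rough numbers, the slope is six points per residue, or 30 points from shortest to longest, against a scatter of about 17 points at any given length. The LxLxL or DLNxxP core takes up only five or six residues, so the shortest motifs have almost nothing around it.

I'd conclude that longer EAR motifs tend to repress more strongly in these fusions, most likely because flanking residues add contacts with TOPLESS-family corepressors or hold the core clear of Gal4. Next I'd trim several strong, long motifs to their cores and extend several short ones with either native flanks or equally long Gly-Ser spacers, checking fusion abundance. Rescue by native flanks alone would point to sequence, while rescue by either would point to spacing. Meanwhile, I'd choose domains by measured repression.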